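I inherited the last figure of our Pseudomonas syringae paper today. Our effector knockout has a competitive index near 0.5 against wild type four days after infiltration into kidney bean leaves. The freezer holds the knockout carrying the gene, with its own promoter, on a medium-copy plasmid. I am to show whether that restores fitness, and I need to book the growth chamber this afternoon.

Four days would capture the defect, but I could miss the rescue. Even with a native promoter, plasmid rescue can be absent then, patchy at a week and apparently complete only late in the plateau. I'll book enough plants for days 4, 7 and 14, naming day 14 as primary now. Knockout and complemented strain will each face wild type at every harvest. I want the complemented index significantly above the knockout's and near 1, with the knockout still impaired. That timing rests on little evidence, so I'll check our wild-type growth curve first.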